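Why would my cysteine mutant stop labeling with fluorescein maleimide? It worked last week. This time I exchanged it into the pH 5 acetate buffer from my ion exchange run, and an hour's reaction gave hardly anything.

The pH 5 buffer is almost certainly the cause. Maleimides react with the deprotonated form of cysteine, and there is about a hundred times less of that at pH 5 than at pH 7, so an hour gets you very little.

Exchange the protein into 50 mM HEPES or phosphate at pH 7.0 to 7.5, with your usual salt and 1 mM EDTA. Alternatively, add 1 M HEPES, pH 7.5, to about 100 mM and check the pH. Try a small aliquot first if this takes the protein through its pI. Then use a tenfold excess of fresh dye for one to two hours at room temperature in the dark. The protein from the failed reaction can be relabeled.

Fluorescein also absorbs and fluoresces much less at pH 5, so measure labeling at about pH 8 after removing free dye. You may have a little more than you think.

If it still labels poorly at neutral pH, check two things:

- The cysteine may have oxidized, which often shows as a dimer on a nonreducing gel. Treat with 10 mM DTT for 30 minutes, desalt thoroughly, and label immediately, saving a little to check that the dimer is gone.
- Last week's dye stock may have hydrolyzed if it picked up water. Make a new one in dry DMSO and freeze single-use aliquots.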